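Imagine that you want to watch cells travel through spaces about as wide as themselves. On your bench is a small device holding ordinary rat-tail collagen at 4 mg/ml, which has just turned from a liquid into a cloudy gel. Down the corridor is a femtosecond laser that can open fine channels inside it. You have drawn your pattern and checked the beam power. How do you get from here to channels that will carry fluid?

Your instinct is to walk down the corridor and start writing. But the laser opens channels with bubbles, and fresh collagen closes up when they collapse. Keep the gel wet for about 24 hours first, and it can hold channels around 8 µm wide. After writing, let the gas vanish, which may take two hours, and only then check that fluorescent beads flow through. We have only qualitative evidence here and no established minimum wait, so test several gel ages before you cut the delay or switch materials.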